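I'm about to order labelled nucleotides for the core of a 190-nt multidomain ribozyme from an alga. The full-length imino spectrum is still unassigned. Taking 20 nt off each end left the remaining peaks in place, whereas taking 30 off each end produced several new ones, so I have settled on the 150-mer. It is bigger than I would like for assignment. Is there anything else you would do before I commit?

Keep cutting beyond the failed 130-mer. Its new peaks may come from a leftover strand pairing in the wrong place, and deleting that strand could restore the fold.

Using exactly your reference buffer and temperature, remove 40 and then 50 nt per side, as far as the core permits. Allow for bases added for transcription. Cross the primers to obtain unequal deletions at 10-nt spacing, and look for native signals coming back.

Score losses as well as gains. Any clear new peak is a warning, and any full-length peak surviving in a shorter construct provisionally counts as core.

Where one construct has extras and its shorter neighbour has gaps, build up from the shorter, one nucleotide per construct, with the other end fixed. Models will not reliably tell you which residue matters, and larger steps could jump over it. Then work on the opposite end.

Label the shortest clean construct with all core peaks once you have checked its imino NOESY against the parent's and, if feasible, its catalysis. Spectral agreement alone does not establish tertiary structure. Experience with this approach is limited, so screen unlabelled RNA first.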